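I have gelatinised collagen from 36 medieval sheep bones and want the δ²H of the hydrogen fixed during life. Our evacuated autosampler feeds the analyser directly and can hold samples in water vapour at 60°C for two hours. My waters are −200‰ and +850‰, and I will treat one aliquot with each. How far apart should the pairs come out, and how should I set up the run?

Plan for a separation of about 60–65‰. Under these conditions only about 6% of collagen hydrogen exchanges, roughly 5–10%, and your waters are 1050‰ apart.

The familiar 17–25% would predict around 200‰ and make a sound run look broken. Even halving it for mild conditions overshoots. It comes mostly from offline methods, where re-adsorbed moisture may inflate the result.

Weigh paired 0.3–0.4 mg aliquots into silver, adding open keratin standards, caffeine and sealed reference waters to each run. Flush at 200 mL/min for at least 20 minutes, evacuate and equilibrate. Remove the vapour and analyse over chromium at 1100°C without admitting air.

For each bone, calculate f = (δheavy aliquot − δlight aliquot)/(1050α), stating your fractionation factor α. Then δnon-exchangeable = (δtotal − f × δexchangeable)/(1 − f), where δexchangeable = α(δwater + 1000) − 1000.

Judge the run by its standards, aiming for precision near 2.5‰. Results from other laboratories are mixed, so confirm the expected separation on your first few bones.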